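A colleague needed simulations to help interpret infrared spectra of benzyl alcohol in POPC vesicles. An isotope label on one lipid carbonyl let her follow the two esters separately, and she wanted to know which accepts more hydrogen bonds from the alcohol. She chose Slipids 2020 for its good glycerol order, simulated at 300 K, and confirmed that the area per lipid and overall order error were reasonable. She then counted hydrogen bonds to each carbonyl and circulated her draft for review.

The counts should wait until the positions of the carbonyls have been validated. The 2020 refit improves the headgroup and glycerol, but it alters how the chains leave the backbone. The sn-1 order error grows about fourfold, and the esters end up level, although sn-1 is expected to sit deeper. This could change which carbonyl the alcohol reaches. Neither of her checks would reveal it, because the area barely moves and the overall error lets gains cancel losses.

The review asks for the following work.

1. Simulate alcohol-free POPC with the original and updated parameters under identical conditions, using Verlet lists, particle-mesh Ewald, dispersion corrections and 1.4 nm for both cutoffs.

2. Obtain S = ⟨3cos²θ − 1⟩/2 for every C–H bond, with θ measured from the bilayer normal. Report the mean absolute deviation from NMR separately for the headgroup with glycerol, sn-1 and sn-2.

3. Keep the paired hydrogens at C2 and C3 separate. A gap above 0.02 counts as splitting, and the update produces it spuriously in sn-1. Neither version gets the top of sn-2 quite right.

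4. Plot each ester's density and find its mean distance from the midplane. Require |z(sn-2)| − |z(sn-1)| to be positive by more than its block-averaged uncertainty. This matters most for her question, since overlap warns of wrong backbone conformations. Check that the sn-1 terminal methyl lies deeper too.

5. Compare head-to-head and Luzzati thicknesses with experimental values interpolated to 300 K. The Luzzati thickness spans the points where water falls to half its bulk density.

6. Adopt the version that describes the esters better, most likely the original, and acknowledge that its glycerol contacts are less reliable.

The expected ester offset comes from structural reasoning, and the consequences for solutes have not been established. She should therefore count hydrogen bonds under both versions before using the simulations to explain either infrared band.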